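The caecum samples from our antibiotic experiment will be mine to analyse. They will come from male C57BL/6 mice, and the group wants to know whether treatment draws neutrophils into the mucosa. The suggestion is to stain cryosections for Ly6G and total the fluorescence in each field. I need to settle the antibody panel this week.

Total fluorescence won't tell me which cells are glowing. In young female BALB/c mice, healthy distal colonocytes express Ly6G and stain strongly. Caecum, males and this strain are untested, so I'll treat epithelial signal as a possibility to control for.

That costs only one more antibody, against neutrophil elastase, and a look at our untreated tissue. If its epithelium stains for Ly6G, I'll know that Ly6G alone cannot measure infiltration here. I'll put both antibodies in the panel and use elastase-positive cell density to compare treated and untreated mice.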